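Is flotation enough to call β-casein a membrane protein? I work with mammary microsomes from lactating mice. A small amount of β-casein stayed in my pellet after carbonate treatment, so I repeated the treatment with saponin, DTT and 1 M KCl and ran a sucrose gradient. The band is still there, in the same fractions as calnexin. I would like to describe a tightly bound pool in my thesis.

Not yet. Harsh as that mixture sounds, it does not fully empty casein-rich microsomes, and unextracted contents can ride up the gradient. For now, write that the band remains with floating membranes after carbonate, possibly through incomplete extraction. Reprobe for protein disulfide isomerase (PDI), which is soluble and should be absent.

Then start again with conditions that dissolve the micelles as the vesicles open. Put 100 µg of microsomal protein in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, plus protease inhibitors. Leave it for 30 minutes at 4°C, pellet for an hour at 110,000 g, and wash. Load the membranes in 60% sucrose under 40% and 10% layers, and spin for 15 hours at 35,000 g.

In rat, you would expect β-casein to vanish from the gradient while some αs1-casein persists. That evidence is qualitative and mice may differ, so verify PDI release and calnexin flotation against unpermeabilised microsomes. If your band disappears, drop "tightly bound", although weak binding in vivo remains possible.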